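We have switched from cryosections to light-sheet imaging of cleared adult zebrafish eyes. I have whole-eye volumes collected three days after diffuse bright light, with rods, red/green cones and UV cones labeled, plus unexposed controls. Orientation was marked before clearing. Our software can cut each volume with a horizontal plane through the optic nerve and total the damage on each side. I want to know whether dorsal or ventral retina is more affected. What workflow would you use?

The zebrafish optic nerve head lies inside the ventral half of the retina, however you image it. Diffuse light injures rods and red/green cones in a horizontal strip that can run above the nerve while remaining mostly below the true middle. Your plane would count that strip as dorsal and could reverse the rod result. Imaging the whole eye or normalizing by each side's size leaves the strip on the wrong side.

1. Reslice each volume into dorsoventral planes at matched anterior, central and posterior levels. They need not contain the nerve.
2. In each plane, follow the retinal curve from the ventral margin to the dorsal margin. Call this length L and divide at L/2. Note the nerve's position where visible.
3. For each subtype, record the lesion's ventral border a and dorsal border b along the curve. UV cone borders are usually sharp. Rod loss is graded, so fix a cutoff, such as a signal reduction of at least 50% against matching positions in controls.
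4. Compute ventral extent as max(0, min(b, L/2) − a) and dorsal extent as max(0, b − max(a, L/2)). Convert both to percentages of L/2.
5. Compare halves within each fish. Keep subtypes apart, because rod and UV cone lesions can lean in opposite directions.
6. If you want severity as well as extent, count cells at set distances from the midpoint.
7. Plot borders, nerve and midpoint on one axis. Report the damage between the two landmarks so that readers can relate your results to work divided at the nerve.
8. Move the midpoint each way by your tracing error and recompute, since a small shift can greatly change the ratio for a narrow strip.

Evidence for these patterns is limited to pigmented fish soon after brief, intense, UV-containing light, so let your own plots establish where the lesions fall. Their position alone will not show that cells there are intrinsically more vulnerable.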